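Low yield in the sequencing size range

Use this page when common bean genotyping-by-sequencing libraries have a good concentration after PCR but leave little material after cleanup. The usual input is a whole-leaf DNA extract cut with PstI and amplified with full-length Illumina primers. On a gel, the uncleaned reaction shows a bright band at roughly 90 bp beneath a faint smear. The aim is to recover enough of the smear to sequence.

Suspect mitochondrial DNA before primer dimer. Extra cleanup cannot restore yield lost during amplification.

1. Mix frozen leaf powder with 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl (pH 8) to dissolve organelle membranes.
2. Pellet nuclei at 200 g for 10 minutes. Discard the liquid, which holds organelle DNA, before extracting.
3. Alternate 20 seconds at 95°C with 20 seconds at 72°C about 24 times, using primers that bind at 72°C. This discourages partial annealing, the likely but unproven mechanism.
4. Look for a weaker band before size selection, which would conceal failure.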